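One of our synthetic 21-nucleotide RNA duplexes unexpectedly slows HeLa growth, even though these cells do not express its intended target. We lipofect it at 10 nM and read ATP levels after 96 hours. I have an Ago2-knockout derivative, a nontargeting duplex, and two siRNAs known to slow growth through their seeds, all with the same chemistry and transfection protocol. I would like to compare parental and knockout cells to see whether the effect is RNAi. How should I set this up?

Your comparison is suitable as it stands. An Ago2 knockout can mislead when the RNA under study comes from a vector and the control is transfected, because expressed shRNAs can remain active in cells where an siRNA's seed effect disappears. Such experiments need an expressed control that is rescued. Your test RNA is itself a lipofected duplex, so your siRNAs already reach the Argonautes by the relevant route.

1. Confirm the absence of Ago2 by immunoblot, and plate both lines so that they remain below confluence at 96 hours.

2. Transfect the test duplex, both positive controls and the nontargeting duplex side by side at 10 nM. Include reagent-only wells, and confirm that the two lines take up RNA similarly. Poor delivery to the knockout would resemble rescue.

3. Read ATP at 96 hours, and divide each signal by the nontargeting signal from the same line. Repeat on three separate days.

4. Look at the positive controls first. They should inhibit the parental cells and lose that effect in the knockout. Results on Ago2 dependence are mixed from lab to lab, so verify this on your own plates. If the controls keep working, this knockout cannot rule out RNAi.

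5. Provided that the controls are rescued, interpret your duplex in the ordinary way. Restored growth supports Ago2-dependent RNAi. Undiminished inhibition is evidence against RNAi, and would make causes such as innate immune sensing or an impurity in the preparation worth examining.

6. If growth is restored, establish whether the seed is responsible. Test one variant with changes within guide positions 2–7 and another that keeps those positions but changes the downstream bases. A seed effect should disappear with the first and largely survive in the second.

You can start the knockout comparison with the reagents you have, and there is no need to build shRNA vectors.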